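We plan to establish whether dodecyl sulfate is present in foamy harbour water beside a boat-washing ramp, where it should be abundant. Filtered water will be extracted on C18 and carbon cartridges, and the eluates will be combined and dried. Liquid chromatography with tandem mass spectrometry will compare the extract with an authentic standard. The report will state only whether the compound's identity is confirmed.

The eluates will be combined as proposed. Separate drying and summing matter when dye assays are used to quantify scarce surfactants, because pooling lowers those readings in some estuarine water and can hide cationics. This study uses no dye and reports no concentration. Even if some of an abundant compound were lost, that would not undo a positive identification. We will analyse one pooled extract alongside a procedural blank, and confirm dodecyl sulfate if its retention time and fragments match the standard and its signal clearly exceeds the blank.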